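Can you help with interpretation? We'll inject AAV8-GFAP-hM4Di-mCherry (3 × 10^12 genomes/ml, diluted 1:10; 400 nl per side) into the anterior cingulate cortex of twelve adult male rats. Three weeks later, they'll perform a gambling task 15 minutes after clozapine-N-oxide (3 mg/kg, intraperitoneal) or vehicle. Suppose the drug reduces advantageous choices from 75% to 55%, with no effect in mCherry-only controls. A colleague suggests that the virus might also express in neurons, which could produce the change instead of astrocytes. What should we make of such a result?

After dilution, each side receives about 1.2 × 10^8 vector genomes, which is a low dose. AAV8 can enter both neurons and astrocytes, so selectivity rests on the GFAP promoter. That promoter can leak in neurons, but the problem is greatest at high vector doses, with certain cargoes such as neurogenic transcription factors, or with Cre, where trace expression triggers a permanent switch. Here the receptor is expressed directly, so weak neuronal transcription should yield little receptor.

To explain a fall of 20 percentage points, enough cingulate neurons would have to carry enough hM4Di to alter the region's output. Scattered, weakly expressing cells are unlikely to do that, and they are the most that would be expected at this dose. Because mCherry is fused to the receptor, its location can be checked directly. Staining for mCherry with NeuN and S100β or SOX9 should show overwhelmingly astrocytic labelling. Confocal sections are needed, since astrocyte processes wrapped around neurons can mimic colocalisation. A substantial population of labelled neurons would reopen the question.

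The drug also has another route to behaviour. Some clozapine-N-oxide converts to clozapine, which enters the brain and can act on native receptors as well as hM4Di. However, the mCherry-only rats undergo the same conversion, surgery and viral exposure and show no change, so this cannot reasonably account for the result. The vehicle comparison likewise accounts for receptor expression without activation.

The result is best read as evidence that activating Gi-coupled signalling in anterior cingulate astrocytes impairs advantageous choice, with routine histology to confirm the targeting. Direct neuronal expression is an unlikely explanation. Neurons will ultimately carry the behavioural effect, but as a downstream consequence. The manipulation should be described as astrocytic Gi activation, since hM4Di does not simply silence astrocytes and can raise their calcium.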